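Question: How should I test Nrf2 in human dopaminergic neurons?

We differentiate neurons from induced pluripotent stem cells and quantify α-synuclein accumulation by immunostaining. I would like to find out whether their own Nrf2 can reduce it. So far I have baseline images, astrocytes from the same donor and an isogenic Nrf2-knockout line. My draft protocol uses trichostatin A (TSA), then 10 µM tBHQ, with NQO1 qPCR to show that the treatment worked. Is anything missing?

Best answer: You need to check what the activator itself does to your neurons. In mouse cortical neurons, your pairing can turn on Nrf2 targets while barely moving α-synuclein, whereas TSA with CDDO-TFEA lowers it. Oxidative stress from tBHQ may offset the benefit, though this is unproven and the evidence for its failure is thin. Human dopaminergic cells need their own validation, so treat these doses as starting points.

Start by dosing astrocytes and astrocyte-free neurons separately for 8 hours. Include vehicle, 1, 10 and 50 µM tBHQ, and 5, 50 and 250 nM CDDO-TFEA. Read Nrf2 activation by SRXN1 qPCR in the astrocytes, since neurons that repress Nrf2 won't respond. Read stress by JUN qPCR in the neurons, and score survival in sister wells at 24–48 hours.

Now make the comparison that matters most. Plot neuronal JUN against astrocyte SRXN1, and compare the compounds at the same SRXN1 level. Choose a dose that activates well with baseline JUN and no cell loss. Mouse cultures favour 250 nM CDDO-TFEA, which activates about as strongly as 50 µM tBHQ. It is still an electrophile, so your window could be narrower.

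Next, apply 1 µM TSA for 8 hours and your chosen activator for 24 hours. Verify that TSA increases Nrf2 mRNA and that the combination induces HMOX1 and NQO1. If your neurons repress Nrf2 as cortical neurons do, neither drug should lower α-synuclein alone. Any Nrf2-dependent benefit should vanish in your knockout.

Finally, seed neurons with preformed fibrils. Look for less aggregate staining, phospho-Ser129 and Triton-insoluble α-synuclein, with the soluble monomer and synaptic pools intact.

If JUN climbs and α-synuclein stays put, switch activators before judging Nrf2. You could also avoid both drugs by directing dCas9-VP64 and MS2-p65 to the human Nrf2 promoter with three MS2-tagged guides. Allow about four days and keep the knockout control.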